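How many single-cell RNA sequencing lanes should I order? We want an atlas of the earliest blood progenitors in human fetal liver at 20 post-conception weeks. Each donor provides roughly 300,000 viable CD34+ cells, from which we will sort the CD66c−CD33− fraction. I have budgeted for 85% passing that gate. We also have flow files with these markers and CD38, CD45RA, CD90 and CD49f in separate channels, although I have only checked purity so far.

What stands out is a CD66c−CD33− gate applied to 20-week liver. At that stage, each antigen is widely expressed among CD34+ cells. Your double negatives could be a small, unrepresentative minority, and extra sequencing cannot restore progenitors discarded at the sorter.

Reopen the flow files before ordering. Set thresholds from fluorescence-minus-one controls on Fc-blocked fetal cells, staining another aliquot if necessary. In every donor, find the CD34+CD38−CD45RA−CD90+CD49f+ population and calculate what proportion your proposed sort would reject. Unless it is negligible, drop both exclusions and select on CD34 and the stem cell markers.

Then count the final gate directly. Multiplying two negative percentages can mislead because the antigens may vary together. Your available cells equal 300,000 × measured gate frequency × recovery after sorting and washing. Divide the number you intend to load by the platform's recommended load per lane, and round up.

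No dependable reference percentage exists to replace your 85%, as the evidence is still sparse. Surface overlap also leaves the engraftment ability of positive cells unresolved.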